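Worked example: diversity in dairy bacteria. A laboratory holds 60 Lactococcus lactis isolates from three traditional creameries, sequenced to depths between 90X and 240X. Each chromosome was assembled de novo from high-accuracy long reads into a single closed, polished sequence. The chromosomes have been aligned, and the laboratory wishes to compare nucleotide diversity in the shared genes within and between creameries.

Unequal depth distorts diversity when consensus genomes are called from short reads mapped to a reference. Shallow samples then lose divergent calls, and insisting on complete sites removes variation while favoring the reference. Such data require genomes to be selected by depth.

These chromosomes, however, were each assembled to completion from their own reads. No reference influenced the bases, and an absent gene reflects real gene content. The standard core-genome analysis therefore applies to all 60 isolates.

Identify the single-copy genes present in every isolate, align them, and remove unreliably aligned stretches. Where the same clone was picked repeatedly from one sample, keep one representative. For each pair, divide the number of nucleotide differences by the number of aligned positions compared, including invariant positions. The mean over pairs from one creamery is π, and the mean over pairs drawn from two creameries is Dxy. Uncertainty can be assessed by resampling isolates and long chromosomal blocks. Report the results as core-genome values, since accessory genes were not measured. No adjustment for depth is needed.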